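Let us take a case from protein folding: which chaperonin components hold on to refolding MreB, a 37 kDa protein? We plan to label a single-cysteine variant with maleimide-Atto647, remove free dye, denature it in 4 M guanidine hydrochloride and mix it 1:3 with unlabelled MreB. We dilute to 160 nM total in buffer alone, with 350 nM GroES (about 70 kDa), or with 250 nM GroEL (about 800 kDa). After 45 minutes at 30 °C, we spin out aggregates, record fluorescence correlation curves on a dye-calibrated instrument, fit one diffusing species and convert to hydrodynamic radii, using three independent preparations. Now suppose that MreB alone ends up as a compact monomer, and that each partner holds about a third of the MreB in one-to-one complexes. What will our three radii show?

We will see a clearly larger radius with GroEL but only a slightly larger one with GroES, even though both hold the same share of MreB. As rough estimates, we expect 2.7 nm alone, 3.0 nm with GroES and 3.8 nm with GroEL.

The reason is that diffusion time follows radius, which for compact particles grows only as the cube root of mass. Binding GroES takes MreB from 37 to about 107 kDa, slowing it roughly 1.4-fold. Binding GroEL takes it to about 840 kDa, slowing it nearly threefold. In both samples, however, two thirds of the labelled molecules remain free. Provided binding leaves the dye's brightness unchanged, our single-species fit returns a compromise weighted towards those monomers, with an increase of roughly 12% for GroES and 40% for GroEL. Neither fitted radius is that of the complex itself.

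Could we then miss the GroES complex altogether? We could, because the whole signal is about 0.3 nm. Very reproducible measurements would detect it, but if our refolding preparations vary by 5 to 10%, through small oligomers or residual free dye, three replicates may not separate it convincingly from MreB alone. Fitting two species would not rescue us, since diffusion times only 1.4-fold apart are too similar to disentangle. We could easily conclude that only GroEL holds MreB, and we would be wrong.

We should therefore treat a small or insignificant GroES shift as inconclusive and test binding by a method that does not depend on the size change. We can label GroES with a spectrally distinct dye and measure dual-colour cross-correlation, with a non-interacting labelled pair as the control. That will tell us directly whether the two proteins travel together.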